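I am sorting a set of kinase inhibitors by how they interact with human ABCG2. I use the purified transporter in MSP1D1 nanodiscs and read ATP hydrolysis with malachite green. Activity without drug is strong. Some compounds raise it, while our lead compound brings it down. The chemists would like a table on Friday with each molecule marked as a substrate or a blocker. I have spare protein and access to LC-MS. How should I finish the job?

Most people would start by marking everything that raises hydrolysis as a substrate and everything that lowers it as a blocker. That could tell your chemists that the lead escapes efflux when ABCG2 actually pumps it.

A decrease shows only that drug-bound transporters turn over more slowly than empty ones. Nanodiscs make the empty cycle fast, so even a transported drug can fall short of it. Topotecan behaves this way, stimulating ABCG2 in liposomes but slowing it in discs, probably by hindering closure around the drug cavity.

1. Enter the lead as "lowers ATPase activity in nanodiscs, transport undetermined." This matters most if Friday comes before the other results.
2. On one preparation, compare vehicle, the lead, estrone-3-sulfate as a stimulator and Ko143 as an inhibitor. Add topotecan to show what a slowing substrate looks like. Start with 50 µM substrate, solubility permitting, in 2 mM ATP and 10 mM MgCl₂ at 37 °C.
3. Titrate the lead, then check the direction in separately assembled discs. A plateau above the Ko143 level is compatible with slow cycling, although it cannot establish transport.
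4. Run the same conditions in proteoliposomes, where basal activity is low, and see whether the decrease becomes an increase. Tabulate rates per milligram as well as ratios to vehicle, since ratios hide the different baselines.
5. Measure the lead itself entering those liposomes. Incubate with ATP, without ATP, and with ATP plus Ko143, then remove free compound and quantify what remains by LC-MS. Displacing a labeled substrate would not answer this question.
6. Call it a substrate if uptake requires ATP and is blocked by Ko143. Treat a negative cautiously if the compound leaks readily through membranes. Classify the others by the same test.

Do not use molecular weight as a shortcut. The link between bulk and slowing rests on very little evidence.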